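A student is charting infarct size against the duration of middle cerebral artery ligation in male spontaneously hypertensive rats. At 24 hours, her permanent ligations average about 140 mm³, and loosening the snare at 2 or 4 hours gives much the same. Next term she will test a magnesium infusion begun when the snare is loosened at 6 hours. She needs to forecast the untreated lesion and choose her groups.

**1. What should she forecast, and why is 140 mm³ a poor choice?**

She should forecast about 1.5 × 140, or 210 mm³. A level curve through 4 hours marks the end of benefit from restoring flow. Injury caused by restoring flow may emerge afterward and carry the lesion past its permanent size.

**2. If treated rats were to average 140 mm³, would magnesium have failed?**

She could not tell from permanent ligations alone. The same number could mean no effect or a reduction of one third. She must compare treated rats with vehicle rats whose snares are also loosened at 6 hours, under the same anesthesia and feeding schedule.

**3. How far can she trust the forecast?**

It is a starting estimate with a narrow basis, and reports from other laboratories conflict. She should test it by running untreated late-release and permanent animals concurrently, seeing that flow returns and recording swelling separately. Even a confirmed excess at 24 hours may partly reflect edema and would not prove greater lasting tissue loss.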